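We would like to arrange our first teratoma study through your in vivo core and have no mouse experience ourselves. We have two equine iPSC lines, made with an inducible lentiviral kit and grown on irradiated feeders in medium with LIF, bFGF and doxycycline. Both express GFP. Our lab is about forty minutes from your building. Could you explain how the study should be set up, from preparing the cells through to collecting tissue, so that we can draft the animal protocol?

We suggest twelve female NSG mice aged six to eight weeks, six per line, with core staff handling all animal procedures. Allow a week for acclimatization and up to sixteen after injection.

1. Obtain biosafety approval for the lentiviral cells, check karyotypes, and submit cells and feeders for mycoplasma and rodent pathogen testing.

2. Start doxycycline chow, typically 625 mg/kg, two days before injection.

3. Pretreat cultures with 10 µM Y-27632 for an hour, deplete feeders and harvest small clumps. Allow three to five million cells per site, plus 25% spare.

4. Bring cells on wet ice in medium with doxycycline and Y-27632. The journey is fine if injection follows within about two hours of harvest. Thaw Matrigel on ice overnight.

5. On arrival, cells are resuspended in cold 50% Matrigel, and 100 µL is injected under each flank under isoflurane.

6. Specify twice-weekly weights and measurements. Grafts of doxycycline-dependent lines can regress within days of withdrawal, so continue it until nodules approach 10 mm, allowing roughly seven weeks. Then withdraw, measure daily and collect a week later, or sooner if the diameter halves or falls to 5 mm. Equine timing is uncertain, so test withdrawal in culture first and allow six to eight weeks of differentiation for lines that self-renew without doxycycline.

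7. Include euthanasia for a 15 mm tumor, excess combined burden, ulceration, impaired movement or 15% weight loss, subject to local limits.

8. Locate grafts by GFP, freeze a piece to confirm equine origin, and formalin-fix the remainder for 24 hours for germ layer histology. Co-stain for GFP and lineage markers, since morphology can miss immature tissue.

Listing kidney capsule grafting and spare mice as a fallback now could save you an amendment.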